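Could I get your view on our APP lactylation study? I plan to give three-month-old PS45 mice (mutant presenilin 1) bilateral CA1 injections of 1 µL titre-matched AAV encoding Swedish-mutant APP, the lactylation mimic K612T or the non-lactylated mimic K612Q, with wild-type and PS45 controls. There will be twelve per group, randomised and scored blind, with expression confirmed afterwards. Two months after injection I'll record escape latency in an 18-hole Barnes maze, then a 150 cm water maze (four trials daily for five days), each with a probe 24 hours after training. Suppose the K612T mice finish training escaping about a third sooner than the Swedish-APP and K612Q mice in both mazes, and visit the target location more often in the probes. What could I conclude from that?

The chain here runs from injected virus to APP, its cleavage products, hippocampal function and finally a timed escape. Matched titres and your expression check cover delivery, provided spread across CA1 is comparable and both mutants carry the Swedish background.

At the protein step, K612 in APP695 is residue 16 of Aβ, at the α-secretase site. Replacing it could redirect cleavage or alter how the resulting peptide aggregates and clears, independently of lactylation. K612Q helps considerably: it also removes the lysine and its charge, yet gives no benefit, so simple loss of lysine is a poor explanation. Threonine still only approximates lactyl-lysine, which limits the mechanistic claim without undermining the behavioural difference.

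At the behavioural step, latency keeps the time and discards the route, so livelier or less anxious mice could look cleverer. Speed alone would require K612T mice to move about 50% faster, both walking and swimming, than mice given the same surgery and nearly the same protein. That is unlikely, and an anxiety shift would have to help similarly in two quite different tasks and improve both probes. Your tracking can confirm this through speed, path length and the proportion of searching at the target.

You could reasonably conclude that K612T mice have better spatial learning and 24-hour memory than Swedish-APP and K612Q mice. If those two groups are impaired relative to PS45 controls, K612T lessens the APP-induced deficit, and the controls will show how completely. That supports a protective role for K612 lactylation, although it does not establish that native lactylation acts likewise or that Aβ falls.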